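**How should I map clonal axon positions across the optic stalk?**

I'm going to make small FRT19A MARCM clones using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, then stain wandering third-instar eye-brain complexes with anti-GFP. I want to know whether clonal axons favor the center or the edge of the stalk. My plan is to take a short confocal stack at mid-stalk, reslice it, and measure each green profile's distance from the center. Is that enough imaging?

**Best answer**

You need a larger field, because a cross-section cannot tell you where a profile comes from. Bolwig's nerve, the larval optic nerve, shares the stalk with your axons, and in your genotype it stains for GFP even with Tub-Gal80 present. Your map would gain one nonclonal point per stalk. With small clones, those points could make up much of the distribution and look like a positional preference.

1. Collect a stack, tiled if necessary, that spans the eye-antennal disc, stalk and brain lobe.
2. Locate the nerve before measuring anything. It runs from near the mouth hooks across the disc, where it has no cell bodies, then through the stalk and past the lamina.
3. Follow it to your measurement plane and mark that profile for exclusion.
4. Follow every other green profile back into the disc, accepting it only if you reach a GFP-positive cell body.

A bright nerve is no reason to reject a preparation for Gal80 failure. Keep those stalks, and build the position map from the traced axons alone.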